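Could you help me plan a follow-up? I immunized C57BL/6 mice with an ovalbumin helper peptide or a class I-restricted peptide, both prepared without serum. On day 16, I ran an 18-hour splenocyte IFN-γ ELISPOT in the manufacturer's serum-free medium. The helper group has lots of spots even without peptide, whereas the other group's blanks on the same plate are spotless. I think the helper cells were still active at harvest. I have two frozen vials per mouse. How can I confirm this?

Use one vial to find out whether the medium is stimulating them. It may contain albumin or other proteins, and helper-primed cells could respond while the other group's cells ignore it. Your serum-free vaccine doesn't exclude that.

Make up RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and normal pyruvate and penicillin-streptomycin. Add no serum, albumin or substitute. This will support your 18-hour assay.

Most importantly, run each mouse from both groups in this RPMI and the manufacturer's medium side by side. Otherwise, freezing could explain any improvement. Keep the media separate from resuspension onward, including peptide dilutions. Give 400,000 cells per well no peptide, irrelevant peptide or matching peptide at 20 µg/mL.

Compare the blanks, then subtract each from its matching-peptide count. If blanks clear only in RPMI and the specific response remains, report medium-dependent background and switch both groups. If the response goes too, examine viability and a positive control. High blanks in both would strengthen your idea without confirming it. For now, report only the counts.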